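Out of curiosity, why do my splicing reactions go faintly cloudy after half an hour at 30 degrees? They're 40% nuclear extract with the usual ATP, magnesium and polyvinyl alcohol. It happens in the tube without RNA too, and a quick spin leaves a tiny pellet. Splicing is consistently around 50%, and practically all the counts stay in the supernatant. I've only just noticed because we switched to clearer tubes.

It's most likely a little extract protein coming out of solution, which is normal. Nuclear extract is concentrated, and polyvinyl alcohol crowds the proteins further, so some aggregate on warming. Magnesium with phosphate released from ATP may add a trace of precipitate too.

The haze forms without your RNA, the counts stay in the supernatant, and 50% splicing is healthy, so nothing needs fixing. It was probably there all along in the old tubes.

If you're curious, incubate one tube without polyvinyl alcohol, which I'd expect to stay clearer. Otherwise, carry on as you are. Should you ever use these reactions for pulldowns or gradients, spin for a couple of minutes at top speed first and take the supernatant, since aggregates stick to beads and raise the background.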